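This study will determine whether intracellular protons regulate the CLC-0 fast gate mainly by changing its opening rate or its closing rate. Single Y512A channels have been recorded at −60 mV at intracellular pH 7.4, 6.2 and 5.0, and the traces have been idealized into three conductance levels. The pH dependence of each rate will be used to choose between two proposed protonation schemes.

Rates taken from unedited records would understate opening, probably most at acidic pH, and could favor the wrong scheme. Y512A closes its slow gate frequently at pH 7.4 and more at pH 5, sometimes too briefly to recognize by eye.

We will therefore estimate τ₀ separately at every pH from the first linear segment of the semilogarithmic cumulative zero-current dwell distribution. Zero-current events above 5τ₀, roughly 50 ms at pH 7.4, will contribute neither time nor transitions.

Retained level times T and transition counts N will yield the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁), corrected for missed events where necessary.

The cutoff is a convention and misses the briefest slow closures. We will report excluded time and accept a scheme only if it holds from 4τ₀ to 10τ₀ and α agrees with N₁₂/T₁. Otherwise, we will model inactivation explicitly. Confirmatory recordings will use the cleaner C212S background, which also requires screening at low pH.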